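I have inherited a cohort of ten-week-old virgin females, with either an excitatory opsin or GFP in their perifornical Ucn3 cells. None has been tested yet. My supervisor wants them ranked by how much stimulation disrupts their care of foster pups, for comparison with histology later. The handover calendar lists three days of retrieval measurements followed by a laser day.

Retrieval data from a virgin come from an animal learning to parent while I measure her. Three baseline days would be three lessons, and even one unstimulated first encounter can leave her parental despite later stimulation. I could end up ranking susceptible mice as resistant.

I will cancel those days, keep pups away during tether habituation, and run five-minute tests in the order ON, OFF, ON. The GFP mice get exactly the same. I expect them to improve, with the opsin deficit appearing mainly in session three, so I will test the group-by-session interaction.

For ranking, I will take d = OFF − second ON, subtract the mean control d, and divide by the pooled within-group standard deviation of d. I will average this across fraction retrieved and fraction of time in the nest with pups.

That score is unvalidated, and the order evidence is thin. Before trusting ranks, I need greater spread than in controls and agreement with latency changes. I will also check OFF for lingering suppression.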